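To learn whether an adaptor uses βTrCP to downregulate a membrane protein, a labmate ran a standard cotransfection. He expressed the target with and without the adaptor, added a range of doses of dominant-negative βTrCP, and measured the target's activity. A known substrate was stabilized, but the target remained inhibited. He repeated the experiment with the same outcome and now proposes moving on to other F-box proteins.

Keep βTrCP as a candidate, and test it by removing both paralogs and restoring each separately. The F-box-deleted protein can leave a dependent target inhibited at all tested doses while rescuing another substrate, so neither the control nor the repeat excludes the ligase. The reason is unsettled, and the evidence is too narrow to say how common this is.

1. Express activity as the readout without adaptor divided by the readout with adaptor, where one means no effect. Give every treatment and line its own baseline, because the dominant negative alone can lower a readout by half or more.

2. Try MLN4924 and dominant-negative Cullin1. If both rescue, an SCF ligase is implicated.

3. Make the double knockout with CRISPR. This matters most, since the paralogs overlap and knockdown can leave enough to work. Sequence all alleles and subclone mixed PCR products, as cells may carry extra copies and antibodies can mislead. Losing βTrCP2 may impair growth. If early cuts give no clones, target the WD40 repeats, accepting possible residual activity.

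4. Build a stable add-back line for each paralog to exclude clonal and off-target effects. They can differ, as with HIV-1 Vpu, which degrades CD4 and tetherin mainly through βTrCP2. A required ligase gives a ratio that moves toward one on deletion and recovers, or even overshoots, on restoration.

5. Compare the wild-type adaptor with its ligase-binding mutant throughout. Their difference should disappear and reappear with the ligase. Activity retained by both suggests an additional mechanism, whereas a persistent difference may mean that the mutation disturbs other binding partners.

6. Include dependent and insensitive control targets, and vary the amount of the test target. Measure function or surface level alongside total protein, since protein can return without working.

Turn to other ligases if inhibition persists in the verified knockout while the dependent control is rescued.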